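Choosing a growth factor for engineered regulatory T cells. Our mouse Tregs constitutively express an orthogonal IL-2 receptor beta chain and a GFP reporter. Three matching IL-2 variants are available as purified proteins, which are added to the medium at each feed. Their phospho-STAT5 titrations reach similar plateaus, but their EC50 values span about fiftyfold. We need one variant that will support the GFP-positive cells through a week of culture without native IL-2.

1. Confirm how the ligand reaches the receptor. Soluble potency can rank variants backwards when a cell continuously makes the cytokine tethered to its own receptor, possibly because tight binding removes receptor early. These variants arrive in the medium, just as they did in the titrations, so the usual ranking applies.

2. Start with the variant that has the lowest EC50. The plateaus are similar, so it should give the same signal with the least protein.

3. Dose near the start of its plateau and replenish at each feed, because growing cells consume cytokine.

4. Measure phospho-STAT5 in GFP-negative cells in the same wells, since an orthogonal variant may retain activity on the native receptor. If they respond, lower the dose or try the next variant.

5. Count viable GFP-positive cells at the end of the week beside starved and native IL-2 controls. This confirms that the feeding schedule is adequate.

6. Adopt the most potent variant that passes these checks. A weaker one would need more protein for the same job.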